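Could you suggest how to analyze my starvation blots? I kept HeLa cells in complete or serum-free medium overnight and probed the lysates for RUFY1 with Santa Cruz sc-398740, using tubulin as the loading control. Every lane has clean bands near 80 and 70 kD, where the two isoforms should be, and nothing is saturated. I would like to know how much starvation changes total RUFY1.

Measure only the 80 kD band. In HeLa lysates, the 70 kD band from sc-398740 survives RUFY1 knockdown, so treat it as non-specific even though it matches the short isoform's size. Adding a constant band shrinks your effect: if the two start equally bright, a real doubling reads as 1.5-fold.

1. Box the upper band, keeping the lower one out of both that box and the background box.
2. With bands bright on dark, calculate signal as area × (band mean − background mean).
3. Divide by the tubulin signal in the same lane.
4. Divide each ratio by the mean ratio of the fed controls on that blot.

Report the result as long-isoform RUFY1. That form predominates in HeLa, but a true total needs an antibody validated for both isoforms.

The evidence about this antibody is limited, and a little short isoform could lie under the lower band. Check your lot with an siRNA targeting all isoforms. The signal in your upper box should fall sharply while the lower band stays.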